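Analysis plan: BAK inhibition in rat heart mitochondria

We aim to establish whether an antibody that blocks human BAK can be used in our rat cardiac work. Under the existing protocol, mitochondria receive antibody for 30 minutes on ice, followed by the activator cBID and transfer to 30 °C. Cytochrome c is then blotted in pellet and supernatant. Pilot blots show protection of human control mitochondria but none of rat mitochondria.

The pilot will be classed as inconclusive. A slowly binding ortholog can remain mostly free on ice, and once cBID is present, irreversible release can outrun binding. Human protection cannot show that these conditions suit rat BAK.

The primary comparison will be pre-incubation temperature. Mitochondria from both species will receive 0.1 mg/mL antibody or buffer for 30 minutes, either on ice or at 30 °C, before any cBID is added. Equally warmed samples lacking cBID, with and without antibody, will reveal release caused by warming. Preparations that deteriorate when warm cannot be assessed this way.

We will calculate release as supernatant signal divided by supernatant plus pellet signal, and assess binding by native gel shift after each pre-incubation. Binding and protection that improve together will support cross-reactivity. If protection is partial, we will lengthen pre-incubation until binding plateaus, then increase the antibody concentration.

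Every conclusion will state its pre-incubation conditions. Evidence for this approach is narrow, and warming cannot help if rat BAK lacks the epitope.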